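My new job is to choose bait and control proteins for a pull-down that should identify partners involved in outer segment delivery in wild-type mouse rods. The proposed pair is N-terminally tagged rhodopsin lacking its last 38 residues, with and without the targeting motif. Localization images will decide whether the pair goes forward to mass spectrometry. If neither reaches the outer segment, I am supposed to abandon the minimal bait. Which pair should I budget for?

I should restore the lysine flanking the last helix in both bait and control. The proposed cut removes it, and without it tailless rhodopsin stays in the endoplasmic reticulum of these rods even with the motif. I would either discard a working signal or compare the partners of two stranded proteins.

I will image the original pair beside a short lysine-containing native stub and lysine plus motif, expecting roughly a third of the latter to arrive. The budget goes to lysine plus motif as bait, with the stub as control.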